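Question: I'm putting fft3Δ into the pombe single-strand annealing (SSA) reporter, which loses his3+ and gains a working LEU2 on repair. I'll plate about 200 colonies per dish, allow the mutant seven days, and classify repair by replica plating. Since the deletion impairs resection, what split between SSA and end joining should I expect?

Best answer: Notice that a molecular event only registers here if it goes on to support visible growth. That extra hurdle turns some positives into negatives. A weak phosphate transporter can similarly fail to rescue yeast, probably because it can't supply the cell's whole requirement.

Your hurdle is the leucine-free replica. Expect His− Leu− colonies that look like end joining, although many or all may carry the SSA product. Nobody knows why, and seven days doesn't prevent it. The evidence is thin, so measure your own split.

Sequence junctions from 10–20 double negatives per strain, taken off the nonselective plate. Multiply the double-negative count by the fraction with SSA sequence, and add that to your His− Leu+ count. Also track cutting and SSA product by qPCR, since both can lag in this mutant.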